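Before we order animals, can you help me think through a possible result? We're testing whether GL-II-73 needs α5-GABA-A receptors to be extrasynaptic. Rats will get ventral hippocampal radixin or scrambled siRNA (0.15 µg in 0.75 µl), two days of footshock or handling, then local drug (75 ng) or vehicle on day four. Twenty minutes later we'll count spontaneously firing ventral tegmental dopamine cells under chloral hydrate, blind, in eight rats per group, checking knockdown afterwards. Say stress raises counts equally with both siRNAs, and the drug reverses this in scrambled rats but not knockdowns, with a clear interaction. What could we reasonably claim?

Provided the knockdown is confirmed, you could claim that GL-II-73 needs ventral hippocampal radixin to reverse the stress-induced rise in dopamine population activity, and that this supports a requirement for extrasynaptic α5-GABA-A receptors.

The interaction is what carries the claim, because it shows directly that the drug's effect differs between siRNA groups. Stress raises counts equally in both, so the knockdown rats have just as much to reverse. The scrambled controls share the surgery, infusion and anaesthetic, and blind counting protects against bias in finding cells.

The step from radixin to location does invite the question of whether unanchored receptors are simply lost, leaving the drug without a target. To abolish the response that way, a partial knockdown lasting a few days would have to remove much of the surface α5 pool. That fits poorly with what radixin does. It tethers receptors already in the membrane to actin outside synapses, and releasing that tether is a normal way for neurons to let them diffuse sideways into synapses. It isn't needed to keep them on the surface. Redistribution is therefore the expected outcome, and I wouldn't change the design over receptor loss.

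I'd go ahead and order the animals. In the write-up, say that radixin knockdown prevented the drug from normalising the number of spontaneously active dopamine cells in stressed, anaesthetised rats, consistent with the drug acting through extrasynaptic α5 receptors.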